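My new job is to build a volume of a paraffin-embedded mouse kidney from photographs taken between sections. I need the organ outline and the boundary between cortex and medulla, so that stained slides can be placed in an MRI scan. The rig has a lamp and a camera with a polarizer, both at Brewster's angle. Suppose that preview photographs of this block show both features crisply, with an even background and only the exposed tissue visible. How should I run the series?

Before starting, I should decide whether the lamp needs moving. I know when it does. Human neocortex in paraffin, lit exactly at Brewster's angle, shows weak contrast and prominent vertical stripes. Raising the light a few degrees improves that contrast and reverses which of gray and white matter looks brighter.

Here, though, the previews show the two features I need, on an even background, in the very block I will cut. An offset has nothing to repair. Too much of one could also let deeper kidney show through the wax and spoil an outline that is already good. For another organ, clear anatomy at exact alignment is reason enough to stay there.

So the procedure is the ordinary one.

1. I confirm that the camera and lamp sit on opposite sides, each 57° from the surface normal. That is arctan(1.54), using the refractive index of paraffin.
2. I confirm that the polarizer in front of the lens passes the s-polarized reflection, then tighten the mounts.
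3. I fix focus, exposure and lamp output at the preview settings, and photograph a scale grid in the cutting plane to correct the slanted view.
4. I take a photograph after each cut, with the block stopped in the same position, and record which slide goes with which frame.
5. I identify cortex and medulla by anatomy before choosing any intensity thresholds. If someone knocks the lamp, I restore it and recheck those thresholds.
6. I correct the perspective, stack the frames at the known section spacing, and register the slides and MRI to that volume.

There is no call for stripe filtering on images like these. If I am later given a different organ or embedding medium, I will judge its lighting on a spare face. This kidney gets photographed at the exact angle, with the rig as it stands.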